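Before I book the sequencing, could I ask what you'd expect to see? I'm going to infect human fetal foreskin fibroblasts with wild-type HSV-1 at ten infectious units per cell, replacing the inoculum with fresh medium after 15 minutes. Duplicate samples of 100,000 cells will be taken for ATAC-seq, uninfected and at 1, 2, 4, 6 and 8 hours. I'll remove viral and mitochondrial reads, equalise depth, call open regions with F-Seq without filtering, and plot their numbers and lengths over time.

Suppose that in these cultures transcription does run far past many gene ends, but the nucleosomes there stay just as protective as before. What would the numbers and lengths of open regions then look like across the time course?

ATAC-seq reports where transposase can enter DNA. Polymerase passing beyond a gene end should therefore add little signal if the nucleosomes remain equally protective. The question is whether anything else about infected samples could produce long open regions.

Dying cells could contribute exposed DNA, but eight hours is early for extensive death in fibroblasts infected with wild-type HSV-1, which actively restrains apoptosis. Their DNA would also give broadly distributed reads. Because F-Seq sets its threshold against the overall read density, a small dying fraction would mainly blunt existing peaks, and is unlikely to build long, locally enriched tracts.

Replicating viral DNA is a larger difference, since it is highly accessible and may take most reads at late times. Removing those reads before equalising depth corrects the loss of host coverage, provided enough sequencing is booked. It does not restore library complexity or equalise the fraction of reads in peaks. If host promoters lose signal during shutoff, or duplicates increase, the number of weak, unfiltered calls can drift. This could noticeably affect the total count, but would mostly add or remove short, marginal regions. Producing many regions several kilobases long would require sustained local enrichment, which sampling noise is unlikely to supply.

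The expected result is therefore a broadly stable length distribution, dominated by ordinary promoter and enhancer peaks of a few hundred bases to a kilobase or two, with no progressive rise in long regions downstream of genes. Total numbers should remain of the same order, with some drift from library quality and other effects of infection, so depth is best matched on deduplicated host reads. A reproducible, growing population of long regions at read-through genes would contradict the supposition and indicate that the chromatin there had become more accessible.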